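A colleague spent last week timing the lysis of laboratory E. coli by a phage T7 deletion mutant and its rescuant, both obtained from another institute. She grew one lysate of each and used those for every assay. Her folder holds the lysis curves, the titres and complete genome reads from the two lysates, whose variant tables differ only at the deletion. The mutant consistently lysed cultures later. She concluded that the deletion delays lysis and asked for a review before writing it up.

Most people would compare lysis times across replicates and assign the difference to the deletion, and here that is the right thing to do.

That reasoning fails when a mutant and its rescuant are only assumed to share a background. Plaque purification, passage or a confused tube can leave two stocks with the correct target alleles but many differences elsewhere. A check of the target alone would miss those, and each replicate would repeat their effects. Donated stocks therefore normally need a genome-wide comparison before a phenotype is attributed.

Her folder already contains that comparison. The reads came from the very lysates she assayed, with no passage in between, and only the deletion distinguishes them. Any variants that both carry relative to the reference cannot alone explain why one lyses later. More sequencing or a rebuilt pair is unnecessary.

She should report the delay with its confidence interval and attribute it to the deletion, noting as usual whether the deleted stretch could affect overlapping or neighbouring genes. The write-up can go ahead.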